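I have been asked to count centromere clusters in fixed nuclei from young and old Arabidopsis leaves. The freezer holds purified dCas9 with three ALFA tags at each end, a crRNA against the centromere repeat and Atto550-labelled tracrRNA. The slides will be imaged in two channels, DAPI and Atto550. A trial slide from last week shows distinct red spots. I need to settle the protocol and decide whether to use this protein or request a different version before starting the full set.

First I should identify what emits the light I will measure, because that decides whether the protein's design matters.

Tag number limits brightness when ALFA tags are detected with a minibody, meaning an anti-ALFA nanobody fused to rabbit Fc, and a fluorescent secondary antibody. Signal then grows almost proportionally from three to twelve tags. In that case I would ask for six at each end, since my version would give only about half as much. Short linkers would not make up the difference, and twelve at each end would bring weaker labelling and more background.

My spots, however, come from Atto550 on the tracrRNA. Each bound complex carries one guide regardless of how many tags it has, and no antibody contributes to either channel. Extra tags would add no light. I will use the freezer stock and run ordinary CRISPR-FISH.

1. I will prepare fixed nuclei from both leaf ages in the same way.
2. I will anneal the crRNA to the labelled tracrRNA and assemble the guide with dCas9.
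3. I will apply the complex at the trial slide's concentration and incubate it in a dark, humid chamber, without denaturing the DNA. A control slide will receive protein without guide.
4. I will wash away unbound complex, post-fix and wash again.
5. I will dehydrate the slides, let them air-dry and mount them with DAPI.
6. I will collect image stacks through whole nuclei with identical settings for both ages.
7. I will count red clusters within each DAPI outline, using one threshold rule throughout and checking that the control has no comparable spots.

If a batch looks faint, I will check the fixation, the guide and the protein's activity. There is no reason to delay the counts for a new construct.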